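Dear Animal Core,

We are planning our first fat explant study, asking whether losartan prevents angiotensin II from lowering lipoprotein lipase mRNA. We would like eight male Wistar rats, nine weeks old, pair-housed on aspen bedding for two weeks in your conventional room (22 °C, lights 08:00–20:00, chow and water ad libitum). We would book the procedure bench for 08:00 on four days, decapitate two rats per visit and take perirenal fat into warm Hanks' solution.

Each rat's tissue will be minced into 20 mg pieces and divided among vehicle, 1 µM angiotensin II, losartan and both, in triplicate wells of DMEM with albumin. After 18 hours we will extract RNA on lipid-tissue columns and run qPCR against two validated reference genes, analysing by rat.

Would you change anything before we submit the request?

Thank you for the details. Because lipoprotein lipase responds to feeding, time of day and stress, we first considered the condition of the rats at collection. Splitting each rat's fat among treatments handles baseline differences from stress or feeding, but will fat collected at 08:00, your lights-on, respond at all? This cannot be worked out from principles. Limited experimental evidence from perirenal explants indicates that angiotensin II suppresses the transcript in fat taken six or twelve hours after lights-on, but not detectably at lights-on or after fasting.

Your controls would not expose the cause. Every well and every rat shares that collection hour, so vehicle and angiotensin wells would probably agree, the reference genes would look fine, and the hormone would seem inactive.

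Please book 14:00 instead and keep chow available until decapitation. Confirm that angiotensin II alone lowers the transcript before interpreting losartan.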